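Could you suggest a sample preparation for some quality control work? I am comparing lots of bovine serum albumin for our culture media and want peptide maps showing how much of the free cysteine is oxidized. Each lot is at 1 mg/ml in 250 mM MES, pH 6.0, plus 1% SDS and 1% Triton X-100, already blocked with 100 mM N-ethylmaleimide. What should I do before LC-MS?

The standard move would be a buffer exchange, on the assumption that such a soluble, negatively charged protein will never stick to negative beads at pH 6. That assumption overlooks how denatured albumin behaves in ethanol. You can go directly to SP3 bead capture and expect less than a tenth to remain in solution. Your blocking reagent is compatible too.

Give 200 µl of each lot five minutes of mixing with 40 µl of a 50 µg/µl carboxylate magnetic bead suspension. Pipette in 400 µl of absolute ethanol, agitate for five minutes and allow two for magnetic separation. Set the liquid aside and rinse the pellet twice with 80% ethanol. Resuspend in 50 mM HEPES, pH 7.7, digest with 2 µg apiece of Lys-C and trypsin, and pool two elutions.

To confirm binding, dry down 10% of the reserved liquid and run it on a gel beside 2 µg of albumin. A fainter sample band indicates over 90% capture. Evidence for other purified proteins is thin, so repeat that check if you branch out.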